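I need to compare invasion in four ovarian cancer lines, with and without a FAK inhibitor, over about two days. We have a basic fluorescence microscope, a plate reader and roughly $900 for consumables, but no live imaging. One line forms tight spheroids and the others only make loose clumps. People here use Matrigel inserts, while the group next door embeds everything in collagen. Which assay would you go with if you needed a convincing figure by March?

I'd use Matrigel inserts. They work whether or not a line forms spheroids, need only endpoint imaging, and your colleagues can help. Three independent runs in duplicate take 48 inserts, so price 72 with pilots and migration controls. Coating your own should keep you near budget.

Coat 24-well, 8 µm inserts with 50 to 100 µL of Matrigel at about 0.3 mg/mL. Seed 50,000 well-dissociated, serum-starved cells in serum-free medium over 10% FBS, with inhibitor or matched DMSO in both chambers. Pilot 24 and 48 hours first, since some ovarian lines barely invade. Swab, fix, stain with DAPI and count five fixed positions per insert.

FAK inhibition may loosen cells so that they cross and then drop off, mimicking reduced invasion. Check the lower medium and well floor in the pilot. If cell numbers there are appreciable, scale field counts by surface area and report underside and lower-well totals separately and summed.

Choose a dose that lowers FAK Y397 phosphorylation, and run a matching viability assay on the plate reader so that fewer cells can't be blamed on toxicity. Plot each run's counts and the percentage of each line's vehicle control. Uncoated inserts will show whether the drug also reduces plain migration.

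Spheroids in roughly 2 mg/mL collagen I, photographed at 0 and 48 hours, would make a good supporting panel for your compact line, but loose clumps would confound a four-line comparison. If the pilot shows little invasion through Matrigel, try collagen-coated inserts with some of your neighbours' stock.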